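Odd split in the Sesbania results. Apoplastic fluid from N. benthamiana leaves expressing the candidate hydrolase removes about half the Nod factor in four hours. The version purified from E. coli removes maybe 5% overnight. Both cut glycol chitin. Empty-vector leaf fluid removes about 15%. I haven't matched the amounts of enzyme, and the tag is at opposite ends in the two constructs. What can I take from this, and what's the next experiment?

The leaf result suggests your candidate acts on Nod factor, with about 35 percentage points of loss above background, but you can't yet say the two versions differ. Glycol chitin shows only that each prep has some chitinase activity, and leaf fluid has its own chitinases.

Unequal amounts of active enzyme are my first bet, especially if much of the bacterial protein is misfolded. Purification conditions and assay pH come next, as they may hide Nod factor cleavage while sparing chitinase activity. Then consider tag interference, or a need for glycosylation or something in the fluid.

Make a fresh bacterial prep, lysing well away from its pI (pH 7.5 for a pI near 9). Immediately mix the eluate with an equal volume of glycerol and adjust to pH 7. Dilute any imidazole into the assay rather than dialysing. This may not help your enzyme, so run the old prep alongside.

Match the amounts by Western blot against the tag, assuming it is the same one, and run these both at about pH 5.5 and in phosphate at pH 7, sampling at 0, 1, 4 and 16 hours:

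- Compare candidate fluid with bacterial enzyme at equal and tenfold doses, matching imidazole and glycerol carryover. Similar rates at equal doses of the old prep would mean amount or assay buffer explained the split.
- Add bacterial enzyme to empty-vector fluid. More loss than the two give separately suggests a helper or stabilising effect.
- Include empty-vector fluid, boiled candidate fluid and buffer alone for background.

Look for the acylated cleavage products by HPLC or LC-MS, because Nod factors also disappear by sticking to tubes and proteins.

If the bacterial version still lags, move its tag and try SHuffle or Pichia. A catalytic glutamate mutant expressed in leaves would then confirm that the activity belongs to your protein rather than an induced host enzyme.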